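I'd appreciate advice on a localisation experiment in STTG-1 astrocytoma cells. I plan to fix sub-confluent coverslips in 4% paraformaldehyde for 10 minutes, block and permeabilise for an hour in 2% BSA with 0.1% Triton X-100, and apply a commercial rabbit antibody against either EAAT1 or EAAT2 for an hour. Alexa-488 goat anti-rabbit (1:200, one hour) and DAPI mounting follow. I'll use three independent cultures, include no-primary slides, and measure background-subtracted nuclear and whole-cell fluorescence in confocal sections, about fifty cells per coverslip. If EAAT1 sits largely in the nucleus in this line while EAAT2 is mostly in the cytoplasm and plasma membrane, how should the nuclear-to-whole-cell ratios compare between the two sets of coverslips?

Following the transporters through your protocol, the first place to lose them is permeabilisation. Both are membrane proteins, and an hour in Triton will remove lipid and perhaps some poorly crosslinked protein. However, ten minutes in 4% paraformaldehyde normally retains such proteins well, and 0.1% Triton gives antibodies access to the nucleus. To erase the contrast, you would have to lose most of the non-nuclear EAAT2 or fail to reach most of the nuclear EAAT1, and neither is likely.

Next, the antibodies could bind something else. The secondary is common to both sets, and your no-primary slides will reveal its contribution. They won't test the primaries, and rabbit antibodies can give stray nuclear staining. But if the transporters are distributed as you suppose, off-target signal would have to rival the specific signal and sit in the opposite compartment to cancel the difference. Nothing here suggests that. A knockdown or second epitope would matter for establishing nuclear EAAT1 as a new finding, but doesn't alter this prediction. Differences in antibody affinity largely divide out within each cell.

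Finally, some light will be assigned to the wrong compartment. These cells are flat, so membrane above and below the nucleus can contribute to a confocal section, and perinuclear signal can spill into the DAPI mask. That will lift EAAT2's nuclear value above zero and narrow the gap, but sections through the middle of the nucleus should preserve a large difference.

The nuclear-to-whole-cell ratio should be clearly higher on the EAAT1 coverslips. Using integrated intensity, EAAT1 should be above roughly one half, while EAAT2 should fall below the fraction of the cell's area occupied by the nucleus. Using mean intensity, expect EAAT1 well above one and EAAT2 below one. State which you use, and treat it as a ratio for that optical section.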